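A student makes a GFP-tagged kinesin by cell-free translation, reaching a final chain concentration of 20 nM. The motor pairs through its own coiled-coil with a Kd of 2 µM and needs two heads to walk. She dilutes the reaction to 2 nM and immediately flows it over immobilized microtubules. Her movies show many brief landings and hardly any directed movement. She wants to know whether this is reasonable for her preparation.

**When would an equilibrium calculation at the imaging concentration underestimate the number of dimers?**

It does so when a stock held well above Kd is diluted and imaged before its dimers have separated. The chamber then retains pairs formed in the tube, so even a motor with micromolar affinity can be worth testing at nanomolar concentration.

**Could her sample have inherited many pairs?**

It could not, because the protein never exceeded 20 nM, one hundredth of Kd. For total chain concentration C, free monomer is M = (Kd/4)(√(1 + 8C/Kd) − 1), and the paired fraction is 1 − M/C. Only about 2% of chains were paired in the translation reaction. However quickly she loads, there is no large dimer population to preserve.

**What should she conclude?**

The ordinary reading holds, and the sample is almost entirely monomeric. Equilibrium at 2 nM puts about 0.2% of chains in dimers, and even perfect survival would leave only 2%. Scarce movement is therefore reasonable and does not by itself indicate damaged heads. She can test their activity in a standard microtubule gliding assay.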